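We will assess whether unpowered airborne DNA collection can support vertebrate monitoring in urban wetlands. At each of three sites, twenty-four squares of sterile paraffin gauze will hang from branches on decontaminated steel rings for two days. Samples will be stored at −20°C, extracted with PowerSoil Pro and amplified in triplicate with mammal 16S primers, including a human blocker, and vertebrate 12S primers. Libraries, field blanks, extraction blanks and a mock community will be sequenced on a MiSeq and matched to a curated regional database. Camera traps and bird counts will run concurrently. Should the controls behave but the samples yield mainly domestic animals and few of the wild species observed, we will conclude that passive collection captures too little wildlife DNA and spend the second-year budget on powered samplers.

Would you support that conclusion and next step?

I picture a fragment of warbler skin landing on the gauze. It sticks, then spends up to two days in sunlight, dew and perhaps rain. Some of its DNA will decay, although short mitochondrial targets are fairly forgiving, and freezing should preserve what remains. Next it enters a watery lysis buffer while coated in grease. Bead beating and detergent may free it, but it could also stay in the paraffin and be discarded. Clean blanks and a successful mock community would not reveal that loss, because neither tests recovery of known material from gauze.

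What would you see if this workflow lost much of what landed? Abundant dog, cat and chicken DNA would probably still come through, while my warbler dropped below detection. The blanks would be clean, the mock community would look right, and the bird counts would list species missing from the reads. You would take the domestic detections as proof that extraction worked, blame passive capture and buy pumps, having tested only paraffin gauze with PowerSoil Pro.

I can reason my way to doubting the grease, but the choice of kit is something I can judge only from experimental findings. Bead-beating kits tend to give short species lists from these collectors, and weak workflows can still detect domestic animals well. Dry cotton paired with DNeasy Blood & Tissue can roughly double the taxa recovered relative to paraffin, although the evidence is limited and the reason is not established.

So I would not support the conclusion or the purchase. Switch your twenty-four collectors per site to dry sterile cotton gauze, about 7.5 cm square, and extract them with DNeasy using an hour of enzymatic lysis without beads. Judge passive collection by the wild species that pairing finds.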